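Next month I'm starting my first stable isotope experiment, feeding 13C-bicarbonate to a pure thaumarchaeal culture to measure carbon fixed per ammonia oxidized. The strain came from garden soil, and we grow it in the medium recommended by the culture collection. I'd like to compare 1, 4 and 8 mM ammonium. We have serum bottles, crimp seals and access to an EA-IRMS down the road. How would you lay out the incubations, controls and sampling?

I would run four labelled bottles per ammonium concentration, harvested whole in late exponential phase, plus three per concentration for time zero. First do an unlabelled pilot, because some soil strains lag or stall at 8 mM, and you need to know your harvest times and biomass.

Use 50 mL in 250 mL bottles with air headspace and boiled butyl stoppers, incubated dark and static at your usual temperature. That provides over twice the oxygen needed at 8 mM. Each ammonium oxidized releases two protons, so test 30 to 50 mM HEPES in the pilot, assuming a neutrophilic strain. Use the same buffer and about 5 mM bicarbonate throughout. Add label after sealing, to about 5 atom% 13C, clearing that enrichment with the IRMS lab first. Equilibrate overnight, then add a 2 to 5% active inoculum.

If the medium relies on pyruvate to scavenge peroxide, as for Nitrososphaera viennensis, the standard amount may run out at higher ammonium. Growth can then stop while oxidation continues, mimicking an effect of ammonium on carbon yield. Use 4 mM throughout, half your highest ammonium concentration. Needs may vary by strain, so check in the pilot that cell counts keep pace with nitrite. Alternatively, test catalase as a replacement, since pyruvate can contribute unlabelled carbon.

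At each concentration, include triplicate unlabelled cultures for natural abundance and labelled uninoculated bottles for filter blanks. Add labelled bottles with cells but no ammonium, and killed cells, to measure background incorporation.

Measure nitrite every day or two in small syringe samples, and ammonium, pH and cell counts at the start and end. Harvest at about 70 to 80% ammonium consumption, regardless of date. Measure dissolved inorganic carbon enrichment at both ends, storing samples filtered in full, gastight vials.

Collect cells on combusted 0.3 µm glass fibre filters, counting the filtrate because small cells slip through. Rinse, fume with HCl overnight, dry and pack, keeping unlabelled samples separate. Expect only roughly 20 to 50 µg carbon at 1 mM, so pool bottles if that is below the lab's minimum.

Carbon fixed equals filter carbon multiplied by its excess 13C atom fraction, divided by that of the inorganic pool. Correct for blanks and cell losses, then divide by nitrite produced. Report this as particulate yield, since some fixed carbon is excreted.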